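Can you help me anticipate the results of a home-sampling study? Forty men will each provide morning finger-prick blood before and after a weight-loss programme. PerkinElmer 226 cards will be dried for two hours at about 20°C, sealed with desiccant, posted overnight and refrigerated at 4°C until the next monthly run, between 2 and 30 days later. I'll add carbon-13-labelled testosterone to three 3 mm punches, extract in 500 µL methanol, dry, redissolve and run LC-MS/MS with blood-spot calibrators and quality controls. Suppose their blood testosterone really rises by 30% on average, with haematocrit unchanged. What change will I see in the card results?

I'll begin with how much hormone reaches the instrument. Three 3 mm punches hold roughly 9 to 10 µL of blood. At a rough whole-blood concentration of 2 to 3 ng/mL, that gives 20 to 30 pg of testosterone, and a 30% rise adds about 6 to 9 pg. That is comfortably measurable on a suitably sensitive LC-MS/MS system and far below saturation. The methanol exceeds the blood volume about fiftyfold, so extraction capacity won't run out either.

Next I wonder about storage, because the labelled standard is added afterwards and cannot correct for testosterone that has degraded or become trapped in the card. To erase the rise, the follow-up cards would have to lose 23% more than the baseline cards, since 1/1.3 is 0.77. Even reducing it to 20% would take an extra loss of about 8%. Against that, testosterone is a robust steroid, drying largely stops enzyme activity, and the cards spend only about a day at ambient temperature before being kept cold with desiccant. I would roughly expect losses of a few percent at most over 30 days. Both visits also face the same range of delays, and a shared proportional loss cancels. Even a 5% loss confined to follow-up cards would leave a rise of about 24%.

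I also consider whether the punches hold the same amount of blood at both visits. Haematocrit affects spreading and recovery, but it is unchanged here. Differences in spot size should mainly add scatter, with no reason to favour either visit.

I therefore expect the card results to rise by about 30% on average, for example from 2.5 to about 3.25 ng/mL. Individual men will scatter around that figure, and absolute whole-blood values will generally be lower than serum values, but the proportional change should carry through.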